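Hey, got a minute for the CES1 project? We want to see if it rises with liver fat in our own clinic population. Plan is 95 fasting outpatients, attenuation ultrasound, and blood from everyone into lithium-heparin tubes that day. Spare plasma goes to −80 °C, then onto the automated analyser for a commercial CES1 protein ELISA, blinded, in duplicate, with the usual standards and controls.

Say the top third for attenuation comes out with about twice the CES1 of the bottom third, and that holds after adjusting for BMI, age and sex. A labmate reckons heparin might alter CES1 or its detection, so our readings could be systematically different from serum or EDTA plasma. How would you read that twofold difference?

I'd start by asking what heparin would have to do to produce that difference. It can bind proteins and affect some immunoassays, so your labmate could be right that the readings would differ from serum or EDTA plasma. But everyone here gets the same tube. If heparin lowered every reading by, say, 30%, the ratio would still be two, and a constant added background would shrink it. To manufacture a doubling, heparin would have to act very differently in people with fattier livers, and I see no good reason to expect that. Injected heparin does release lipases from vessel walls, but that can't happen in a collection tube.

I also wonder about lipaemia, since triglycerides do tend to track liver fat. Your patients are fasting, though, and an ELISA dilutes the sample and washes it away before the optical reading. Interference approaching twofold across a third of the cohort seems unlikely.

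So I'd read the result as a real association: in your clinic population, people in the top third for attenuation have about twice the circulating CES1 protein of those in the bottom third, beyond what BMI, age and sex explain. It doesn't tell you whether the liver makes more CES1 or leaks more, or whether CES1 contributes to the fat. I'd report the values as lithium-heparin plasma concentrations and keep the plan. You would only need a paired tube comparison to transfer absolute values or cutoffs to serum or EDTA plasma.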